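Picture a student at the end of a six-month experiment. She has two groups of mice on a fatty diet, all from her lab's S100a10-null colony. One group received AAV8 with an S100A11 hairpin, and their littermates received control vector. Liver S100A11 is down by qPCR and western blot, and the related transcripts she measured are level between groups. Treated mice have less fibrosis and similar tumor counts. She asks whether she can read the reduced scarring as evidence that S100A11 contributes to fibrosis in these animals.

A hasty verdict would be that her benefit is inflated by loss of S100A10, and it would cost her months of needless work.

Remember when that worry applies. In a liver that makes S100A10, prolonged S100A11 knockdown can partly deplete the protein, unnoticed by qPCR or a few days of cell culture. Less S100A10 can mean less fibrosis and, in fatty liver, more tumors. Treated and control animals then differ in two proteins, and you can't tell which one did what.

Now look at her colony. Neither group makes any S100A10. The hairpin has none to deplete, so that route cannot explain the difference. An S100A10-only knockdown would have no target, and a rescue would have no treatment-induced loss to reverse.

She therefore proceeds in the ordinary way. First, she normalizes her S100A11 measurements and expresses them relative to control littermates, using endpoint tissue because knockdown can fade. Second, she reviews the related transcripts for cross-targeting, and hers are steady. Third, she quantifies collagen blind to treatment and compares groups with each mouse as one replicate. Fourth, she scores liver fat and records tumor number and volume separately, since growth can change while counts stay level. Fifth, as in any shRNA project, she strengthens the result with a second hairpin.

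So yes, her data support a contribution of S100A11 to fibrosis on this genetic background. She reports that she detected no change in tumor number, with a confidence interval, which still leaves room for a role in tumor formation.

If she later uses mice that do make S100A10, she should blot for it in their livers. The evidence for the secondary loss is narrow, and labs get mixed answers about its effect on fat, so she would need to check both herself. For today's cohort, her reading stands.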